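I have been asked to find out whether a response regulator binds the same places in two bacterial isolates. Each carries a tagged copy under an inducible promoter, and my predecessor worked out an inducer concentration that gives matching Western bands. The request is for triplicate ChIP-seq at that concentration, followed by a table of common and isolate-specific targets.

What do matching bands buy me? They establish equal protein, but the phosphorylated fraction could still differ about fivefold. Less phosphorylation may weaken promoter peaks while adding peaks elsewhere, so either list could have holes, and peak counts cannot rank activity.

I therefore need both isolates at two doses: one giving clean peaks, and one about fourfold higher, with the increase confirmed by Western. I will run replicates in parallel, including untagged and uninduced controls.

Each condition also needs a Phos-tag gel of cold, unboiled extract beside a heated control. The fraction is shifted signal over shifted plus unshifted signal.

With identical thresholds throughout, a site is common if each isolate passes at either dose. I will also report doses separately and read each site's enrichment against phosphorylation, keeping promoters apart from other sites. Even absence at both doses could reflect phosphorylation.

Support for this design is thin, and labs report mixed results, so I should check which peaks move in a kinase-deficient mutant of the more phosphorylated isolate.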